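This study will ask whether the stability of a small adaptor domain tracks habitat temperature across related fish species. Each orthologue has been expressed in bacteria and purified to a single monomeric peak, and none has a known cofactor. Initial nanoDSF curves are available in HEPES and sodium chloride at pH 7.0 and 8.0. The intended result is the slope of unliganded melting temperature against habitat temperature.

The response variable will be Tm after Chelex treatment. Values from untreated stocks may include stabilisation by metal acquired during purification. Because orthologues differ in surface histidines and carboxylates, that contribution could create or conceal a trend. Its frequency and typical size are not established, so we will measure it for every protein.

Half of each stock will remain untreated. The remainder and the buffers will be mixed separately for one hour with washed, pH-equilibrated resin at about 50 mg per mL. Following resin removal, samples will be kept in metal-free plastic and checked for pH and concentration. Both halves will be melted in triplicate under matched conditions at each pH, since metal binding depends on protonation.

Wherever Tm(untreated) − Tm(treated) clearly exceeds replicate scatter, we will attribute it to metal if 1 mM EDTA gives a similar Tm, retreatment causes no further decline, and one equivalent of the suspected metal raises Tm again. Samples that fail to recover will be examined for damage.

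We will fit treated Tm against habitat temperature at each pH, accounting for relatedness. Untreated values will appear alongside, labelled "as purified".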